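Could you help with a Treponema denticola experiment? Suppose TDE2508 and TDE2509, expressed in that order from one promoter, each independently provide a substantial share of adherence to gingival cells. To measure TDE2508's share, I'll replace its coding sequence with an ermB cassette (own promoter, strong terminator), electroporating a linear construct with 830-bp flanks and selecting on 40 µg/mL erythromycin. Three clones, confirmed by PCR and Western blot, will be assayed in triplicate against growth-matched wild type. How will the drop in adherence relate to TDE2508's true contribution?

Let's draw the wild type first: one promoter, then TDE2508, then TDE2509, on a shared transcript. In the mutant we have that promoter, then ermB with its own promoter and a strong terminator, then TDE2509. Subtracting one strain's adherence from the other's gives us TDE2508's share only if TDE2509 contributes equally in both and cancels.

Would it? With the cassette facing the same way as the operon, transcripts from both the native promoter and the ermB promoter stop at the terminator, and TDE2509 has no promoter of its own. Reversing the cassette is no dependable rescue, because the native transcript would have to cross it against opposing transcription. We would need readthrough near wild-type levels for TDE2509 to cancel, and a strong terminator makes that unlikely. Since TDE2509 supplies a substantial share of adherence, the error will be substantial too.

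Our checks would miss this. PCR confirms the replacement, and a TDE2508 blot confirms that this protein is gone. All three clones carry the same defect, so they should agree nicely, and matching growth does nothing to restore the downstream transcript.

For illustration, suppose TDE2508 supplies 30% of adherence, TDE2509 another 30%, and other factors 40%. If the cassette removes nine-tenths of TDE2509's contribution, we see a drop of 57% and credit it all to a protein responsible for 30%.

So the drop will overestimate TDE2508's contribution and approach the combined contribution of both genes. To separate them, we should make an in-frame deletion or use a nonpolar cassette without a terminator, preserving TDE2509's ribosome-binding site, and confirm wild-type TDE2509 levels by RT-qPCR or blot, since a cassette promoter can also overexpress it. Alternatively, restoring TDE2508 alone at native levels in the planned mutant should give only partial rescue, and the adherence regained would estimate its true share.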